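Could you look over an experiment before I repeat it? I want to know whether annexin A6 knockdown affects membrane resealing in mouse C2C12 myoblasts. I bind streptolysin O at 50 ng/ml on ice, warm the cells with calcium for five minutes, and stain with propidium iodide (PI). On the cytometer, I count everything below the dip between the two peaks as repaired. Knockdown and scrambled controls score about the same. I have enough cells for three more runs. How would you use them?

Change the gate, timing and dose before repeating it. Partly resealed myoblasts can admit a little PI, shifting the dim peak rightward while staying below your dip. One mild dose with five minutes of recovery may also let slow cells catch up.

1. In each run, bind toxin on ice for five minutes at 0, 50, 100, 200 and 300 ng/ml, adjusting for your batch.
2. Warm to 37 °C with calcium for one to two minutes, keeping a parallel five-minute set. Chill, then add PI for five minutes.
3. Gate at the 99th percentile of the no-toxin peak, excluding dead cells. Check both lines' baselines and hold the gate fixed across doses.
4. Calculate incomplete resealing as 100 × (P − P₀)/(100 − P₀), where P and P₀ are the percentages above the gate with and without toxin.
5. Compare where scrambled controls are just beginning to fail, and confirm similar wounding without calcium.

Results with this approach vary between laboratories, so overlay your histograms and check any difference by imaging attached myoblasts.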